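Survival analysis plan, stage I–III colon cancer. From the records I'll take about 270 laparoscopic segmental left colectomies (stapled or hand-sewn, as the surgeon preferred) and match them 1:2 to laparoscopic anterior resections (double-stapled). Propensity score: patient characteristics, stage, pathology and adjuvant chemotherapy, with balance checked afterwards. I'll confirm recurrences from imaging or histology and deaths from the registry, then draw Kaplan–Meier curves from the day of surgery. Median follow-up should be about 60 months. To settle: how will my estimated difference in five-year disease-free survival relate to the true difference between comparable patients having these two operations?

The estimate will be biased to the extent that something besides the operation differs between the matched groups and also affects recurrence or death. Joining method clearly differs, since only the colectomy group includes hand-sewn anastomoses. However, it is part of each operation as practised, and stapled and hand-sewn joins have broadly similar outcomes. Its most plausible route to survival is leakage. As a rough illustration, a three percentage point difference in leaks, with each leak lowering five-year disease-free survival by 15 points, would shift the group result by under half a point. Surgeons' preferences would have to track a strong unmeasured prognostic factor to matter much more.

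Adjuvant chemotherapy deserves thought because it begins after the survival clock starts, so recipients must have survived long enough to receive it. Matching gives both groups nearly the same guaranteed interval, and deaths in those first weeks are uncommon, so this error should largely cancel. It would fail to cancel if one operation caused substantially more early deaths or prevented chemotherapy much more often, which is unlikely for these two laparoscopic resections. Repeating the match without chemotherapy would check this.

Tumour site does not cancel, because it determines which operation is performed. Both groups nevertheless have left-sided cancers, and matching on stage and pathology should remove much of the prognostic difference. The comparison is best described as each operation performed for its usual tumour site.

With good balance and similar surveillance, the estimated difference should lie close to the true difference between comparable patients, with no material shift expected from omitting joining method. Sampling error will probably dominate. Assuming disease-free survival near 75%, groups of 270 and 540 give a rough 95% interval of seven percentage points either way after allowing for censoring. The plan can proceed, although it will not resolve differences of only a few points.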